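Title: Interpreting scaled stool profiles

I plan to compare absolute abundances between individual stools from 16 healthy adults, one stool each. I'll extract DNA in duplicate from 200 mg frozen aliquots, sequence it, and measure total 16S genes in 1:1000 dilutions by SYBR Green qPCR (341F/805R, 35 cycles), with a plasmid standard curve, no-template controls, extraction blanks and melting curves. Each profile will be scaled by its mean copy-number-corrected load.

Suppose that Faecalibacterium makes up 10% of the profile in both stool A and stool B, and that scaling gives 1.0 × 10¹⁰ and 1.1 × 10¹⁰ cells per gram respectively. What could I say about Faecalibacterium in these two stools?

Because Faecalibacterium has the same share of both profiles, the whole difference comes from the qPCR estimates of total load. Can the assay resolve 10%? With product doubling each cycle, a 1.1-fold difference is only about 0.14 cycles. Replicate wells commonly differ by roughly 0.1 to 0.3 cycles, and subsampling, extraction and the 1:1000 dilution can together add tens of percent of variation.

These errors arise separately for each stool, so a shared standard curve won't cancel them, and averaging duplicates reduces random error by only about 30%. Your duplicates across all 16 stools will let you estimate the actual precision, but as a rough guide, two individual stools may need to differ about twofold to be convincingly ranked. A repeat extraction or a flow-cytometry count could easily reverse this pair.

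You can say that both stools contain an estimated 10¹⁰ Faecalibacterium cells per gram, with no difference that this method can resolve. You cannot conclude that B contains more, or that the two are truly equal.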